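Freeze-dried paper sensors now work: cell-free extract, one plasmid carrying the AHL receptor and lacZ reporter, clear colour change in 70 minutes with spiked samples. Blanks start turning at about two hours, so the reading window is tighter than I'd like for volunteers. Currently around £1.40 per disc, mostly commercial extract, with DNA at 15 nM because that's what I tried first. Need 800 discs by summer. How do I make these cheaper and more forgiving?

I'd titrate the DNA down first, then shrink the discs. Less DNA should slow the blanks, and smaller reactions save extract.

1. Test 1, 2, 4, 8 and 15 nM with blanks and your lowest relevant AHL concentration, photographing every ten minutes for four hours. Use freeze-dried discs, and choose the widest window even if positives take 90 minutes.
2. Try 2 µL reactions on 3 mm discs, and extract at 75% and 50% strength while holding salts and energy mix constant. Halving extract use could bring you to around 80p.
3. Include a no-DNA disc. If it turns, the extract has its own beta-galactosidase and you need a lacZ-negative source. Otherwise, if background persists, test a plasmid lacking the receptor, since excess LuxR-type activator can switch on transcription without AHL. If that blank stays clear, try a much weaker receptor ribosome binding site. This can cost sensitivity and may work differently in extract than in cells, so recheck your lowest AHL concentration. If it still turns, that's promoter leak, so weaken the lacZ ribosome binding site, or put receptor and reporter on separate plasmids and lower only the reporter.
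4. Give volunteers a blank and a positive on each card, and have them photograph it when the positive turns. This compensates for temperature better than a timer.

Homemade lacZ-negative extract costs pennies per disc, but takes weeks to optimise, so it's best if a neighbour already makes it or you'll need further batches.

Make about 1,000 from one lot, sealed in foil with desiccant, after testing a pilot batch with real samples and a fortnight of warm storage.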